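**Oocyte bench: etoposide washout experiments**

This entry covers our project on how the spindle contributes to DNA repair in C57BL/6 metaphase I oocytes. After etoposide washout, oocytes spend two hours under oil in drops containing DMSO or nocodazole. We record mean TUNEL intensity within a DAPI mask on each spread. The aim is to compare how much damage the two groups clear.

1. **Reserve oocytes for comets before fixing.** Take undamaged, freshly damaged and recovered samples from both treatments, because each needs its own baseline and peak.
2. **Inspect the group that recovered from damage in nocodazole first.** Bivalents become disorganised when damage and spindle loss coincide during recovery. Normal drug-only spreads and bright staining immediately after etoposide therefore cannot validate the assay.
3. **Score cruciform shape and SMC3 and SMC4 axes in every group.** Disorganised bivalents can give less TUNEL than repairing controls while remaining broken. Log such a drop as probable under-detection. Restricted enzyme access is the presumed cause, but has not been measured directly.
4. **Run alkaline comets.** Lysis makes the readout independent of enzyme access. Add neutral comets for claims about double-strand breaks, since alkaline tails include single-strand lesions.
5. **Calculate (recovered − undamaged)/(freshly damaged − undamaged) per assay and replicate.** This gives the fraction remaining. Report improved repair only when comets agree, because low TUNEL with persistent tails indicates missed damage. Do not rescale TUNEL, as no correction factor is established.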